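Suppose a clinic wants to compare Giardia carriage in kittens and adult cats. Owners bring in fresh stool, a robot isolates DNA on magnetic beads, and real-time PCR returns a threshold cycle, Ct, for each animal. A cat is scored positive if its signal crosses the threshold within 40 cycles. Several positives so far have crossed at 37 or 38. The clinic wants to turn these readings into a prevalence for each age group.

A Ct reflects both the amount of target and how well the extract lets it amplify. Direct extracts of cat stool can almost all be inhibited, and a six-cycle delay turns a true 36 into a negative.

To isolate that delay, give extract and water reactions equal amounts of a foreign template. Within one run, ΔCt = Ct(extract) − mean Ct(water). Each cycle represents a doubling, so apparent recovery is about 100 × 2^(−ΔCt) percent.

Reducing ΔCt requires removing contaminants while keeping DNA. Chloroform:methanol dissolves lipids but little DNA, so we wash before lysis and keep the solids. Using a hood and resistant tubes, shake 100 mg of homogenized stool in 1 mL of the 2:1 (v/v) mixture for 30 seconds, vortex for 10, and spin for 5 minutes at 2,000 rpm. Discard both liquids as halogenated waste, dry all solids at 40°C for 10 minutes or until solvent-free, and extract.

Three to four cycles saved means roughly tenfold more signal. Support is limited, so confirm on paired aliquots that ΔCt drops and known positives come no later. Wherever ΔCt still exceeds 3, dilute or repurify.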